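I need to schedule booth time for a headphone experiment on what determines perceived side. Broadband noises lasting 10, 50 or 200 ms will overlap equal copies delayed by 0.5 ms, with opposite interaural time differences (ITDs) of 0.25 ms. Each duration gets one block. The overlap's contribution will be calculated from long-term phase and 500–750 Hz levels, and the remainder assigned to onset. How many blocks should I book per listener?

Three would do only if that calculation can replace a measurement. It compresses something that varies in two dimensions into a mean at one location. Such a number misses reversals elsewhere, along with any preference that the receiver has for certain instants. Whatever it gets wrong then ends up in the remainder.

Our calculation will find neutral phase and a lagward level difference of roughly 8 dB or more. Listeners will mostly answer on the lead side, so we would infer an enormous onset effect, having given the overlap the wrong sign. More repeats wouldn't repair that.

A lagward pull is expected when level differences agree throughout the spectrum, with delay equal to ITD. Ours alternate, so the lead wins. The overlap actually favors the lead, increasingly with duration, perhaps because ITDs during each band's envelope rises get extra weight. I need to measure that contribution.

Each duration therefore needs a matching condition with independent lead and lag noises, at the same levels and timing. Subtracting those responses from the identical-noise responses will estimate what the overlap adds at that duration. I'll book six blocks' worth of time per listener, interleave the two noise types, and put the subtraction into the analysis plan.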